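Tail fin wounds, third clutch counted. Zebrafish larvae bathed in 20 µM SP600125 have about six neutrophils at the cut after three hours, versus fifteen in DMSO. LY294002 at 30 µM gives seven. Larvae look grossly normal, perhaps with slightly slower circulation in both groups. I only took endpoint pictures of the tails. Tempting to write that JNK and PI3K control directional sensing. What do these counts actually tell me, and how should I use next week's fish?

Your counts show that both drugs reduce neutrophil accumulation by roughly 55 to 60%. They don't establish a sensing defect, because slower movement, fewer neutrophils, poor circulation or a weaker wound signal could look identical. My first bet is reduced motility, particularly as PI3K is known to support it in zebrafish neutrophils.

I'd use next week's fish in this order:

1. Film recruitment in mpx:GFP or lyz:DsRed larvae at 3 dpf. Pretreat for an hour, then image every minute for three hours at 28 °C, aiming for ten larvae per group per clutch. Normal speed with poor orientation supports a guidance defect, while slow, well-aimed tracks suggest impaired motility. Analyse per larva.
2. Count total neutrophils and record heart rate and flow in treated, unwounded siblings, keeping tricaine matched. Without a reporter line, Sudan Black gives you the counts.
3. Try half and quarter doses, looking for reduced recruitment with normal circulation.
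4. Check the targets, since both drugs are promiscuous and could share an off-target. Pilot JNK-IN-8 and the PI3K gamma inhibitor AS-605240, then follow up genetically. LY294002 may also inhibit L-type calcium channels, so if flow really is slower, see whether nifedipine and diltiazem, each titrated to similar slowing, also reduce recruitment.

If orientation is affected, test migration towards LTB4 injected into the otic vesicle to separate sensing from wound signal production. For now, write that "SP600125 and LY294002 reduced neutrophil accumulation at three hours after wounding."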